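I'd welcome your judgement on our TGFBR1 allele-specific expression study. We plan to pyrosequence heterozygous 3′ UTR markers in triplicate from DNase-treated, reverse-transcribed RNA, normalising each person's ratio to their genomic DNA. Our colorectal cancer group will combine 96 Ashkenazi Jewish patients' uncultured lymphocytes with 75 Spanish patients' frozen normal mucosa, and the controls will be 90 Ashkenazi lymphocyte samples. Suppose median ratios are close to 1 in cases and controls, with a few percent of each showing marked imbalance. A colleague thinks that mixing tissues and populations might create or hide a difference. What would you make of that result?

I'll start with the counts. Taking a few percent as roughly 4%, I expect about four imbalanced Ashkenazi patients, three Spanish patients and four controls.

Could pooling hide an excess? The Spanish samples make up 44% of the cases and have no matched controls. If Ashkenazi patients really had 20% imbalance and the mucosa had none, I would still see about 19 of 171, or 11%. Dilution can therefore nearly halve a strong signal, but cannot reduce it to a few percent. An overall 4% allows at most about 7% in the Ashkenazi patients. Pooling could blur a modest effect, and there is no observed difference for it to have created.

I also wonder whether ancestry or tissue could distort the measurement. Each ratio compares two alleles within one person, and genomic normalisation removes most assay bias, so overall expression and marker frequency matter little. Genuine tissue-specific regulation remains possible, but marked imbalance is evidently uncommon in the patients' mucosa too. Since shifts in opposite directions can leave the median at 1, I would rely on the tails and absolute log ratios.

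I would read this as no evidence that marked TGFBR1 imbalance is enriched in colorectal cancer, and your colleague's concern is unlikely to overturn that. I would make the 96 versus 90 Ashkenazi lymphocyte comparison primary and report the Spanish mucosa separately. With so few imbalanced people, a two- or threefold association remains possible, as does a subtle colon-specific effect.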